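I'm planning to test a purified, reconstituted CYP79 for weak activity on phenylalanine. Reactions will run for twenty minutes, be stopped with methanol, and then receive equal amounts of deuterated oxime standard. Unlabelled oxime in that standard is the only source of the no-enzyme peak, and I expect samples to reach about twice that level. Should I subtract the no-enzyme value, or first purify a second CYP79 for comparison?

With a signal so near its blank, it matters whether the treatment can change the blank. For that to happen, the source of the background has to be exposed to the treatment. In leaves expressing glucosinolate pathway genes it is: adding an active CYP79 can suppress host production, possibly by competition, so subtraction can erase a minor activity.

Your background, however, arrives by pipette after the enzyme has been stopped. Every tube gets the same amount, whatever happened during the incubation.

Go ahead and subtract, with no second enzyme. Take each tube's ratio of unlabelled to labelled oxime, deduct the mean no-enzyme ratio, and convert the difference to an amount with your calibration slope.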